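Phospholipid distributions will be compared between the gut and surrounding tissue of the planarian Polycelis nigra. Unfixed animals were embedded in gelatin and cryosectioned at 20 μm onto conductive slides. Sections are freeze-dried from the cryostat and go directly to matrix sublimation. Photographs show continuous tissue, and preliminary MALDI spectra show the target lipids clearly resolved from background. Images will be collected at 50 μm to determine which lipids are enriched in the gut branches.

These sections are never rinsed. Fragile, unfixed tissue is at risk of cracking when a wash evaporates from it, probably because liquid surfaces in its pores pull on the structure. That is when a direct transfer from isopropanol into supercritical CO₂ drying is useful. Here the ice leaves by sublimation and the matrix arrives as a vapor, so there is no rinse liquid to exert that pull. Adding isopropanol and CO₂ could also extract the lipids of interest. The usual preparation will go ahead.

1. Keep the sections frozen until freeze-drying is complete. Let the slides reach room temperature before exposing them to room air, so that moisture does not condense on them.
2. Photograph each section for registration, and mark any folds or knife damage for exclusion.
3. Sublime 2,5-dihydroxybenzoic acid using the laboratory's established lipid settings. Weigh the slides before and after coating to confirm consistent coverage.
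4. Calibrate the instrument with standards spanning the target masses. Acquire positive-ion images at 50 μm over m/z 400–1000, including a margin of gelatin, and randomize the order of the animals.
5. Pick and align peaks, remove those attributable to matrix or gelatin, and normalize to total ion current. Inspect the raw images too, to ensure that normalization has not created a pattern.
6. Outline the gut and surrounding tissue using stained neighboring sections, without reference to the ion images. Register the outlines to the MALDI data.
7. For each lipid, calculate log₂(mean gut intensity / mean surrounding intensity), averaging sections within each animal. Test these values against zero with animals as the replicates, and control the false discovery rate at 5%.
8. Confirm the assignments of enriched lipids by tandem mass spectrometry.

Results will be reported as relative signal differences with confidence intervals, since ionization efficiency can vary between tissues.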